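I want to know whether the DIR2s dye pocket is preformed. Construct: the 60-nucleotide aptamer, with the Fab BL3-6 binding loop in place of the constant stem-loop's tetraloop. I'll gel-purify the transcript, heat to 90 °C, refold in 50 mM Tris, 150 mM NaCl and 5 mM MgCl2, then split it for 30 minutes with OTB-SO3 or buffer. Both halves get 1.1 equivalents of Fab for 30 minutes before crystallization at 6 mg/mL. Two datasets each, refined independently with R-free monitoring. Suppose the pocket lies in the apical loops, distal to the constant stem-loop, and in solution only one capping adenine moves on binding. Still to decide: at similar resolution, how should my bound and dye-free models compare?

The comparison depends first on whether the engineered complex preserves the original pocket. The graft or bound Fab could alter the fold, but would have to change stem pairing or transmit a distortion to the distant apical loops. Replacing a peripheral tetraloop while retaining its stem makes either unlikely, and the Fab binds the graft itself. Comparable OTB-SO3 fluorescence titrations for the parent and Fab-bound construct would confirm this.

Crystal packing is a more local concern. An exposed adenine can stack against a neighbouring molecule, potentially holding the dye-free cap in one position or making it resemble the bound state. That requires a contact at this particular site, however, and nothing given establishes one, while the Fab is likely to supply much of the lattice. Inspecting symmetry mates around the pocket will show whether the adenine's position needs that qualification. Refolding before splitting also gives both halves the same starting fold.

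The two models should therefore superimpose closely, including the pocket's supporting bases and backbone, with differences near coordinate error, roughly a few tenths of an ångström to 1 Å. The bound model should contain dye density with the adenine capping it. In the dye-free model, that adenine should be repositioned or less well ordered. Aligning on the RNA core, so that Fab hinge motion does not inflate the differences, and checking the dye and adenine in omit maps should support a largely preformed pocket with one mobile cap.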